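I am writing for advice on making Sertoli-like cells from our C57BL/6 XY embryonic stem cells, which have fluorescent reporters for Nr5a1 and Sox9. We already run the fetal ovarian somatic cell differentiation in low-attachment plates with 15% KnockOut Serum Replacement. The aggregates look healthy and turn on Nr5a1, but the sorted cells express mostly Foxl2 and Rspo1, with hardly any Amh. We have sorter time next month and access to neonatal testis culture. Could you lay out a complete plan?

The decisive change is to inhibit WNT with 20 μM IWR1 from day 4. Without it, even XY cells follow the ovarian route, and raising FGF9 to 100 ng/mL is no substitute. Retain BMP4 despite its pro-ovarian action in embryos, because functional Sertoli-like cells arise in its presence and blocking it is untested.

1. Induce epiblast-like cells for 42 hours. Afterward, use supplemented Glasgow's medium with KnockOut Serum Replacement. Your 15% is workable, but 10% is reportedly better.
2. Form aggregates on day 0 in 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. You need CHIR99021 here for Nr5a1 induction.
3. Switch on day 2 to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.
4. Switch on day 4 to **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**, leaving IWR1 out of some wells as controls. Do not assume that a customary 2 μM will work, since the minimum effective dose is unknown.
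5. Book the sorter for day 8, as the cells are still differentiating on day 6. Collect the Nr5a1-high, Sox9-high, PDGFRα-negative fraction, which should be almost empty in controls. Nr5a1-low, PDGFRα-positive cells include interstitial cells capable of becoming Leydig cells.
6. Compare Nr5a1-positive cells from both conditions. Expect treatment to increase Amh, Dhh and Hsd17b3 and reduce Foxl2, Fst and Rspo1. Stain for AMH and PAX8, because Pax8-positive supporting-like cells also express Sox9.
7. Inject sorted cells into neonatal seminiferous tubules, selectively ablate the host Sertoli cells, and culture for five to seven weeks. Search donor-lined tubules for spermatids.

Evidence for function is narrower than evidence for marker induction, so the last step is worth doing with your own line. Do not expect mature sperm or count on offspring. Building a testis without host tissue and applying this to human cells both remain unestablished.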